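When every replicate is built on the same arbitrary decision, their agreement cannot tell you how much that decision matters. Consider an assay in which two sets of artificial vesicles carry different fluorescent probes, and light reports their fusion. The signal may be consistently strong, yet weak once the probes are exchanged, possibly because proteins move dye without fusing the membranes. Only running both arrangements reveals the dependence.

**Exercise**

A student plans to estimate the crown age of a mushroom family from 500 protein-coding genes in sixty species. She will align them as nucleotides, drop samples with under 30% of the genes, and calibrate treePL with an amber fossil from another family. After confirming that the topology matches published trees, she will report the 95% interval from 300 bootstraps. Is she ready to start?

**Solution**

Her uncertainty comes entirely from reshuffling one prepared dataset, so any distortion from its preparation passes unnoticed into every replicate. Her aligner and cutoff are the equivalent of one probe arrangement. Her interval is therefore likely to overstate what she knows, and the topology check cannot help, since branch lengths can change while relationships hold. Unlike the assay, her analysis has no single swap, so she needs a small grid of alternatives.

Sequence processing can be the largest uncertainty in a treePL age, shifting it by tens of percent with identical reads and calibration. This is known from one plant family and should be checked in fungi. She should add a codon-aware alignment and filter both at three thresholds, such as 15%, 50% and 80%, retaining the taxa that define the crown and fossil nodes. She should then repeat branch-length estimation, smoothing selection and dating for each, tabulate all six intervals, and lead with the overall range, without calling it a 95% interval.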